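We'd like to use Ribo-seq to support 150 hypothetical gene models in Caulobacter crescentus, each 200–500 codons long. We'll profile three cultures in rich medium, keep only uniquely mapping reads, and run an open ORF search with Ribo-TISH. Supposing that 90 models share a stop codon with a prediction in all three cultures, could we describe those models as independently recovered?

Reads borrowed from paralogs would be the usual objection, and unique mapping deals with that. My concern is that the claim extends over an entire region while the agreement concerns one boundary. Evidence that would look the same for a small portion cannot vouch for the rest, however reproducible it is.

Most of Ribo-TISH's bacterial calls are short stretches within genes. One spanning just the last twenty codons would meet your criterion in every culture, and you'd be crediting the software with hundreds of codons it never predicted. Ninety would probably be a large overcount.

Those shared stops would show only that something was called in frame at each locus. Reserve "recovered" for models that also have 70% reciprocal overlap with that same prediction, meaning that each covers 70% of the other. Give the counts at 1% and 90% too, and inspect models passing only at 1% for truncated calls. List those as unresolved, since a fragmentary prediction doesn't disprove a gene.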